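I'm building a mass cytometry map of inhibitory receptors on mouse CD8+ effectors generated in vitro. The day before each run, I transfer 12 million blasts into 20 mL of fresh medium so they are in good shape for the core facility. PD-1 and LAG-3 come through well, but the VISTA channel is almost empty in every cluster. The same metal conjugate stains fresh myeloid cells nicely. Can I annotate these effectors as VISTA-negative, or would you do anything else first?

Ion counts reflect antibody bound at staining, so they record the cell surface as your last culture step left it. Yours left the cells overnight at 0.6 × 10⁶/mL. Mouse CD8+ blasts lose surface VISTA within a day when seeded under roughly 3 × 10⁶/mL, although they keep it for days when dense. Your myeloid control validates the reagent but cannot reveal this loss, so hold off on the annotation.

Prepare new effectors and keep them concentrated after each wash or split. Twelve million live cells should occupy 4 mL at most, which you could distribute across twenty wells of a 96-well plate. Refresh spent medium by partial exchange, watch viability, and stain promptly after harvest. Use the same density for every sample.

Only one laboratory's evidence supports that cutoff, so dilute a portion your old way and compare both by flow before replating and 24 hours later, with an isotype control. If only the concentrated portion retains VISTA, the empty channel came from handling, and you should build the map from dense cultures.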